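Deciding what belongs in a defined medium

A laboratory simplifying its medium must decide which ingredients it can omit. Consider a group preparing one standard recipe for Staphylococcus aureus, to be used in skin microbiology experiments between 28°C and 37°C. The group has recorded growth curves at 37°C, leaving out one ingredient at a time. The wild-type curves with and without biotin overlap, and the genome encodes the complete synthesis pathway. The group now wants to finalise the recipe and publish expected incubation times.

Overlapping curves justify omitting an ingredient only under the conditions tested. A bacterium's own vitamin production may suffice at its optimum yet limit growth elsewhere. At 30°C, S. aureus can take roughly half again as long to double without biotin, which would upset the incubation times. Membrane adaptation to cooling may raise biotin demand, although this explanation is unproven.

Before fixing the recipe, repeat the comparison across the working range, starting with 30°C:

1. Remove trace biotin from the medium with streptavidin.
2. Wash an overnight culture and dilute it to OD600 0.0001.
3. Follow cultures with zero and 4 nM biotin, allowing about 40 hours at 30°C.
4. Plot ln(blank-corrected OD) against time and fit the exponential portion. Doubling time is ln2/slope.

Retain biotin if it speeds growth at any intended temperature. Then calculate each incubation time as lag + doubling time × log2(target OD/starting OD), using values measured at that temperature. The effect has not appeared consistently across laboratories, so base the decision on independent repeats with your own strain and medium.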